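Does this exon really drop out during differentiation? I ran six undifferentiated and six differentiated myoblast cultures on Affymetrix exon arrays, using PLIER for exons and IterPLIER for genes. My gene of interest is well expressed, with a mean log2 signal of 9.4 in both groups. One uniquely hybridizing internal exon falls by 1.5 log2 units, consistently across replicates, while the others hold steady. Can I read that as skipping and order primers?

Best answer: Yes. That pairing of algorithms misleads when a gene's overall expression changes. IterPLIER tends to report a larger change than PLIER does, so subtracting gene from exon creates false skipping in induced genes and false inclusion in repressed ones. Your gene sits at 9.4 in both groups, so there is no change to exaggerate. The splicing index, exon change minus gene change, is −1.5 − 0 = −1.5, and it comes entirely from the exon. Treat it as a skipping candidate, and confirm it as usual by RT-PCR with primers in the flanking exons.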